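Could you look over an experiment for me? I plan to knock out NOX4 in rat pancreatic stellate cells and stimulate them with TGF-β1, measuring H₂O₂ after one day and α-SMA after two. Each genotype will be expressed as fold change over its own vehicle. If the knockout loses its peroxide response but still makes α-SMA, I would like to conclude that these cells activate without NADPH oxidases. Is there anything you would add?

A flat fold change can conceal plenty of peroxide. In cultured human liver stellate cells, NOX4 knockout removes the induced rise, yet basal H₂O₂ is higher and NOX1 sustains activation with its expression unchanged. Labs differ on this, and yours is another species and organ, so check directly. Compare genotypes as H₂O₂ per mg protein per hour. Then transiently silence NOX1, or whichever other oxidase you detect, in both genotypes beside scrambled siRNA. Confirm protein loss and repeat the stimulation. Claim independence only if α-SMA is still induced while H₂O₂ is low.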